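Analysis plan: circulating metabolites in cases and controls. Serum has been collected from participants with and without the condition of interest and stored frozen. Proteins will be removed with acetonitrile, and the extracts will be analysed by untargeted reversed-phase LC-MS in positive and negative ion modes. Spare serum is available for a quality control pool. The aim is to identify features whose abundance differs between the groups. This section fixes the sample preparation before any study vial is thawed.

Serum will be adjusted to 1% (v/v) formic acid before it meets acetonitrile. Solvent alone clears protein well but can leave signals weaker and less consistent, possibly because protein-bound metabolites are discarded with the pellet. Less acid falls short, and acid added to the finished extract or mobile phase does not restore the signal.

Each 50 µL aliquot will receive 5.6 µL of 10% aqueous formic acid, be vortexed for 30 seconds, and rest on ice for a brief, fixed interval. We will then mix in 220 µL of cold acetonitrile, chill for 30 minutes, centrifuge (16,000 × g, 15 minutes, 4 °C) and retain the supernatant. Blanks and pools will be handled identically.

Because the supporting evidence comes from one laboratory, we will first extract five pool replicates with acid and five without. Adoption requires higher intensity, more features with coefficients of variation below 30% and 5%, and preserved priority analytes. Feature count will not be a criterion. We anticipate stronger peaks in both polarities, with better precision mostly in positive mode.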